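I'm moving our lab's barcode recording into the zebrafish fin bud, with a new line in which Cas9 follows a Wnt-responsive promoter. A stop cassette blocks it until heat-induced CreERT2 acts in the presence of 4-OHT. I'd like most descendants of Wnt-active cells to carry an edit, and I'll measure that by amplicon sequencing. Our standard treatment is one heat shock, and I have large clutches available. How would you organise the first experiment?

Use it to test the induction. With a similarly locked Notch-responsive Cas9, one shock leaves most zebrafish brain barcodes unedited, and three widely spaced shocks look barely better on a gel. An early shock plus many short pulses edits most of them. That gain isn't established for a Wnt promoter, so divide one clutch between your standard treatment and this schedule, matching the 4-OHT:

1. At 8 hours post-fertilization, give 35 minutes at 37°C, then leave overnight in 10 µM 4-OHT at 28.5°C.
2. At 24 hours, put barcode carriers into individual PCR tubes with 100 µl of embryo medium containing 10 µM 4-OHT.
3. Cycle 16 times between 37°C for 25 minutes and 28.5°C for 45, renewing the drug after round four.
4. Finish with four hours in dishes of 10 µM 4-OHT at 28.5°C.

At three days, sequence fin buds from several embryos per group. Choose carriers of both transgenes whether or not the Cas9 marker shows, since choosing by fluorescence would hide failed induction. If cycling gives the higher edited fraction, adopt it in full.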